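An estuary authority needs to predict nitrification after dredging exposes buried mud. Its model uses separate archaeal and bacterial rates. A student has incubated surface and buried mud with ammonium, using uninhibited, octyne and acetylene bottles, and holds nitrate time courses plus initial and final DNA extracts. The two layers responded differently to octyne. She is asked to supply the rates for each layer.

Question 1. Can she enter the octyne rates as archaeal rates?

She cannot yet. Sediment bacteria may keep much of their activity under a standard dose, even a replenished one. If inhibition varies between layers, the dredging forecast inherits a false archaeal depth trend.

Question 2. How can she tell whether this happened?

She should run amoA qPCR on both layers' extracts. Rising bacterial copies together with rising nitrate under octyne indicate escape, provided growth depends on ammonia oxidation. How often escape occurs is poorly known, so she must check her own mud.

Question 3. What should she supply if bacteria escaped?

She should model each layer separately, fitting nitrate and gene counts across all its bottles. Each group's rate is cell density times maximum rate per cell times ammonium saturation times an activity factor. Cells increase by yield times rate, minus decay. The factor is one in controls, zero under acetylene, and fitted for bacteria under octyne. The authority should receive the fitted uninhibited rates with their uncertainty, provided the model matches both measurements.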